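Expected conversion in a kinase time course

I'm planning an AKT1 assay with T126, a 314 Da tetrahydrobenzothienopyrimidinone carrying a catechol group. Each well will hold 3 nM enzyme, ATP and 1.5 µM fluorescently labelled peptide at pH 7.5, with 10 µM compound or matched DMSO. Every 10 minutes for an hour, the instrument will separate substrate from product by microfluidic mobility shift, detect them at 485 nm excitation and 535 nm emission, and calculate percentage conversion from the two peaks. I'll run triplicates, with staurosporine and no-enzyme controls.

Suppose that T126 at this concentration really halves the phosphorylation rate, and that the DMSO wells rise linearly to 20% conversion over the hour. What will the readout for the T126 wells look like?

Because conversion is calculated as product divided by product plus substrate within each sample, anything that scales both peaks equally drops out. That covers differences in sampled volume, lamp intensity and any general quenching or light absorption by T126. Both peptides carry the same fluorophore, so the cancellation should hold well.

Fluorescence from T126 itself would not necessarily cancel, since it adds signal that the DMSO wells lack. To matter, the compound would have to emit appreciably at 535 nm under 485 nm excitation and also migrate with one of the peptide peaks. It is in roughly sevenfold excess over peptide, and the final product peak represents only about 0.15 µM, so a reasonably bright dye could interfere. However, a small thienopyrimidinone bearing a catechol should absorb mainly in the ultraviolet and have negligible brightness next to a fluorescein-type label at these wavelengths. The separation gives further protection, and any overlap with product would appear as an offset when you extrapolate to time zero. I would not expect a measurable distortion.

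The other difference is that the DMSO wells consume more substrate, which could slow them and compress the apparent inhibition. At only 20% conversion that effect is small, and you specify a linear rise. Even with fully first-order substrate depletion, halving the rate constant would give about 10.6% conversion instead of 10%.

You should therefore see the T126 wells rise approximately linearly at half the DMSO slope, reading about 1.7, 3.3, 5.0, 6.7, 8.3 and 10% at successive 10-minute samples. The two peaks should stay in their usual positions, with the product peak about half as large as in DMSO and the substrate peak slightly larger. With no-enzyme and fully inhibited staurosporine wells near zero, that will read as about 50% inhibition.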